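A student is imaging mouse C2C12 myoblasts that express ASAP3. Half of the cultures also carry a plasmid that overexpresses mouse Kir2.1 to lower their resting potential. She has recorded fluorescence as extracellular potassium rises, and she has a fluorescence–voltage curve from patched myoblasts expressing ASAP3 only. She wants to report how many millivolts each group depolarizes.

**Can her curve serve both groups?**

No. Kir2.1 changes ASAP3 itself, moving its midpoint positive and potentially halving its response. She would probably underestimate depolarization in the Kir2.1 cultures.

**Would eliminating the channel's current restore the signal?**

No. Nonconducting Kir2.1 suppresses it too, probably through contact with the voltage-sensing domain.

**What should she do?**

She should clamp myoblasts from each group from −120 to +80 mV, matching Kir2.1 expression to the imaged cultures, and convert each group with its own curve. Comparing those curves also reveals the effect's size in myoblasts, which is uncertain.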